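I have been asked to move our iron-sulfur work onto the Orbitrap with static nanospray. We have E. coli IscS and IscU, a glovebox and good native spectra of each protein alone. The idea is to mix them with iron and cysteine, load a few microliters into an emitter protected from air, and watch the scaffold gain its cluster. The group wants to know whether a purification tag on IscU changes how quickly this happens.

First I will replace our usual ammonium acetate with 200 mM ammonium formate, pH 8.0. The emitter is my reaction vessel, and acetate inhibits IscS-driven assembly whichever analyzer sits behind it. If sulfur arrives too slowly, tagged and untagged IscU could look identical even when they differ. Our good spectra say nothing about turnover.

I will exchange the proteins into deoxygenated formate at under 2 ppm oxygen. Both IscU preparations need equally thorough zinc removal, since zinc blocks iron binding. Each mixture gets 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last.

Formate also costs some activity, so the spectrophotometer comes before the Orbitrap. I will follow each construct anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. After converting to ε = A/(IscU concentration × path length), I can divide the initial slope in formate by that in Tris to see how much activity remains. Any tag effect should point the same way in both.

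Then I will load a fresh reaction immediately after starting it, note the dead time and record for 25–30 minutes. I will plot cluster-bound IscU over total IscU signal against the optical curve. The [2Fe-2S] product should add about 174–176 Da and move by about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine.

If it seems slow, I must resist going above roughly one IscS per fifty IscU. Extra enzyme crowds the spectrum with +32 Da sulfur adducts, which form even without iron. I will also keep IscU below 15 µM until I know how readily these emitters clog. My answer will be a comparison of the two constructs in formate, with no claim about rates in cells.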